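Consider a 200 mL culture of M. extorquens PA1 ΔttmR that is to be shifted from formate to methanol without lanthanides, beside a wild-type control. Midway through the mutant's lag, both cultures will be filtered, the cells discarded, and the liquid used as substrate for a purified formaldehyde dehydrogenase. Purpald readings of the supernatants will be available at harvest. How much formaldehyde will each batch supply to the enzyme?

At harvest, the formaldehyde in a culture is the sum of two terms:

Total amount = external concentration × medium volume + internal concentration × total cell volume.

A supernatant assay gives the concentration in the first term. Trouble arises when it is taken as evidence about the second, as in diagnosing poisoning, because ΔttmR under these conditions has several times the wild-type level outside and a normal level inside.

Here the cells are thrown away, and the second term leaves with them. The enzyme receives the very liquid that was assayed, so neither lysates nor viability counts enter the calculation.

Within the linear range, absorbance at 550 nm equals the blank plus the slope of the standard curve times concentration. With identically treated standards made in fresh medium, rearranging gives:

External concentration = (sample absorbance − blank absorbance) ÷ slope × dilution factor.

A concentration in millimoles per liter multiplied by a volume in milliliters gives micromoles. Multiply each supernatant concentration by the filtrate volume recovered, and use that amount to set up the enzyme reaction.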